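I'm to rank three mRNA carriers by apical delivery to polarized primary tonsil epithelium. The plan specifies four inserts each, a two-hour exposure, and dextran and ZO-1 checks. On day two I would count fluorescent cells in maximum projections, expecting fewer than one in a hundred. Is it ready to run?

What bothers me is that overlap in a flattened picture will be my only evidence that a positive belongs to the sheet. A readout that can't tell "on" from "in" adds the two together. People measuring phage uptake have this trouble: particles left clinging to a cell's exterior get counted as internalized.

For me, the passengers would be whole cells. Primary cultures can carry unpolarized cells above a monolayer whose barrier and junctions are perfect. If they were 3% of the culture and 15% lit up, I'd score 0.45% with no delivery to the sheet at all. I don't know that these carriers favour them, but I could pick the wrong winner. Counting only the uppermost cells would be worse.

So, not yet. I'll add nuclear and E-cadherin stains, mount with spacers and keep the stacks, at steps of no more than 1 µm. Each positive gets viewed in XZ and YZ and logged as integrated if it shares the junctional belt, or overlying if it sits above. I can't write off the second group, because the sheet might have expelled them after delivery. I'll compare overlying numbers on unexposed inserts, fix an earlier set and search apical washes for shed positives.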